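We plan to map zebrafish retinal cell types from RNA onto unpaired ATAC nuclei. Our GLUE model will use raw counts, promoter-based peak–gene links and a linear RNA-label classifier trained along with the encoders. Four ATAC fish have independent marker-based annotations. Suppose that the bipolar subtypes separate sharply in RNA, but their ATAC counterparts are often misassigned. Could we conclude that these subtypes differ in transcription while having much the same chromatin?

You would be comparing two assays in a space that was told the answers for only one. The instructed side will look well sorted because training demands it. The other may actually suffer, probably because the space is rebuilt around distinctions that it doesn't track.

Your sharp RNA subtypes would therefore be partly imposed, and the ATAC confusion might come from the model. Both would exaggerate the gap between transcription and chromatin, so you could mistake a training choice for retinal biology.

In human and mouse tissues, adding an RNA classifier seldom helps transfer, and tends to make GLUE worse even on types present in both assays. For zebrafish that is a suspicion, but it needs excluding before you draw your conclusion.

Make unsupervised GLUE your baseline, bringing in labels afterward through 30 nearest RNA neighbors. Apply that same readout to the supervised version, using several matched seeds, and compare per-subtype recall in the annotated ATAC fish. If the classifier is responsible, removing it should improve recall by more than the seeds differ. If confusion persists, correlate each subtype's expression with its ATAC gene activity across 2,000 variable genes before interpreting it, and report the unsupervised labels unless supervision clearly wins on fish not used for tuning.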